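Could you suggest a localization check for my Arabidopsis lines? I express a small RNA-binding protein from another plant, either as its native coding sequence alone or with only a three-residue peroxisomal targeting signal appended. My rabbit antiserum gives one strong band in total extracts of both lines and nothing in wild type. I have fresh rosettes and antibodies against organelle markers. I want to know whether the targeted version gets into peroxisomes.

A standard fractionation blot is the right test. I would hesitate if your protein carried an HA tag, because such fusions can deliver RNA to plant peroxisomes while being barely detectable there themselves. That calls for heavier loading and a verdict based on cargo. Your protein has only the targeting signal added, so that concern does not apply.

Purify peroxisomes from both lines side by side. Load equal amounts of protein from total extracts and organelle fractions, and probe with your antiserum. Probe for hydroxypyruvate reductase to confirm comparable peroxisome recovery, and use cytosolic, chloroplast and mitochondrial markers to assess contamination.

Look for enrichment alongside the peroxisomal marker in the targeted line alone, and repeat with independently grown plants. To distinguish import from surface binding, treat intact organelles with protease, with and without detergent. Imported protein should be protected until the membrane is disrupted.

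If the marker is enriched and your protein is missing, take that result seriously and investigate targeting, starting with whether the C-terminus is exposed.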